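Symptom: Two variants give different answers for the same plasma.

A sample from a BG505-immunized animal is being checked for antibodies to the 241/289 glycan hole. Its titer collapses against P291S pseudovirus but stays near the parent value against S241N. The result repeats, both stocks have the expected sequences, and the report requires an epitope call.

Likely cause: Both results may be correct. P291S also blocks antibodies to neighboring C3/V4, so it cannot establish hole specificity. A double knock-in would presumably share that ambiguity.

Action: Assay the parent and separate S241N, P291S and T465N variants together. Add individual knockouts of glycans 339, 363 and 392, and mutants at 357–360 and 396. Verify that known hole antibodies neutralize most C3/V4 mutants and that a broadly neutralizing control shows no global shift. Divide each mutant ID50 by the parent ID50, treating ratios below 0.5 as losses. Lower that threshold for noisy replicates.

Interpretation: With S241N tolerated, loss at 357–360 or 396 plus dependence on glycans 339/392 supports guinea pig-type C3/V4. Without that glycan dependence, report "C3-region," since C3/465 antibodies need those residues too. A C3/465 call also requires T465N loss and general tolerance of both hole knock-ins, which this sample lacks. T465N cannot decide alone, because it affects some V1 and interface antibodies and is not proven to spare C3/V4.

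If nothing else changes: Record the sample as P291S-sensitive with its epitope unresolved. The panel can miss some C3/V4 antibodies.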